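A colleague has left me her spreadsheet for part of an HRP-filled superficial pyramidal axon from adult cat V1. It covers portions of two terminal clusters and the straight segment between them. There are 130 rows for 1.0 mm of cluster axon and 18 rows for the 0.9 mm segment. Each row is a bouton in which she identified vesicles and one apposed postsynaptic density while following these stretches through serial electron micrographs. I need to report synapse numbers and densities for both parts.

The usual approach is to count one synapse per swelling, and it fails when the swellings on linking segments have been identified by light microscopy alone. In these cat cells only about half of them are synaptic, while the rest have mitochondria but no vesicles. With that kind of count I would multiply by about 0.55 for links and about 1 for clusters.

Here, though, every row already has vesicles and a postsynaptic density. Swellings containing only mitochondria never entered the spreadsheet, so one synapse per row is right. Multiplying the 18 by 0.55 would discard about eight synapses that she actually saw. I can go ahead with the ordinary calculation.

First I will check the identifiers so that no bouton appears twice where section series meet, and confirm that each row is assigned to the right stretch of axon.

Then I take the counts as they stand. There are 130 cluster synapses and 18 linking synapses, making 148.

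Next I divide each count by its own axon length. The clusters have 130 synapses per millimetre, and the link has 18 divided by 0.9, or 20 per millimetre. Density is therefore 6.5 times higher in the sampled cluster axon. I will state whether the lengths were adjusted for shrinkage.

There is no conversion factor whose uncertainty I need to carry forward. My real limitation is sampling, because one link on one axon says little about variation between cells, and these are not whole-cell totals. Examining more axons would be the way to test how general the ratio is.

Finally, I will report the numbers without inferring anything about synaptic strength. The legend will say that all boutons were verified by serial electron microscopy, so that nobody later discounts them as though they were raw swelling counts.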